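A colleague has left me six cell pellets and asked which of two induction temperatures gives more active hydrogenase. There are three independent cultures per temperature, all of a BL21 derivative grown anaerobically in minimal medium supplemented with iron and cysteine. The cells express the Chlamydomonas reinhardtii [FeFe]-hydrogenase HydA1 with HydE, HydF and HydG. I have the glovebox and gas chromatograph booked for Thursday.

Activity in these extracts arises when the cells make the protein and the maturation enzymes equip it with a working metal centre. Given an electron donor, the finished molecules release H2, which accumulates in the vial headspace.

Hydrogenase in BL21 on minimal medium makes me think of nickel, which this host imports poorly. For a [NiFe] enzyme with its own HypA and HypB, I would titrate from 1 to at least 100 µM. The Cupriavidus soluble enzyme in M9 autoinduction needs only 1 µM, while the IPTG-induced regulatory enzyme can profit from 100 µM. Results differ between labs without a known cause, so each such strain needs checking.

But HydA1 is an [FeFe] enzyme. It contains no nickel, and HydE, HydF and HydG insert none. Nickel supply cannot limit the filling of its active site, so I will make the ordinary comparison.

1. I will lyse all six pellets identically in the glovebox with oxygen-free buffer, since oxygen destroys this enzyme.
2. I will clarify the extracts and measure their protein concentrations.
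3. I will add extract to sealed vials of buffer containing methyl viologen and excess sodium dithionite, using one assay temperature throughout and including a blank without extract.
4. I will sample each headspace at several times and convert peak areas to total µmol H2 using standards and the headspace volume.
5. I will fit the linear part, subtract the blank, and divide µmol per minute by mg protein. Halving the extract should halve the rate.
6. I will compare the two temperatures using cultures as the replicates, reporting the difference in means with its confidence interval.

If one temperature is clearly better, I will recommend it. Otherwise I will say that these pellets do not distinguish them. The medium can stay as it is.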